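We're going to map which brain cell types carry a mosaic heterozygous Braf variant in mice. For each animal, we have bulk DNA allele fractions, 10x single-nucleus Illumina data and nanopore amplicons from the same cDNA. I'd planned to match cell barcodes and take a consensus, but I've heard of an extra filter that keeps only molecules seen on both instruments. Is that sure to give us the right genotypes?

No, that filter is unproven. Barcode-only calling can overcount mutants severalfold in some human brain lesions, so check your mice.

Call genotypes with and without requiring each UMI in the Illumina Braf data. Compare both mutant fractions with 2 × VAF × mean(1 − 0.5^n), assuming equal allele expression, where VAF is the bulk allele fraction and n counts each genotyped nucleus's UMIs at the site. If either is severalfold high, first try higher read and UMI thresholds. Identify carrier types from the filtered calls, and test DNA before discarding any surviving mutant microglia.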